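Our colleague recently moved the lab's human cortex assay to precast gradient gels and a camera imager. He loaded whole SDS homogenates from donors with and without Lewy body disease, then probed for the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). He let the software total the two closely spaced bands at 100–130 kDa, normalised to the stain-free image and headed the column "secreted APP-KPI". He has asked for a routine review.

Both the total and its heading need revising. The lower band may be the roughly 100 kDa species, possibly APLP2 or immature APP, that anti-KPI detects in cortex but sAPPα and sAPPβ antibodies do not. He should run those antibodies on the same gel format, keep only the KPI band aligned with their upper signals, and list the other separately. Whole homogenates also contribute full-length APP to the retained band, so the column should read "pooled APP-KPI". Any conclusion about secretion requires measuring the upper cleavage-specific bands themselves.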